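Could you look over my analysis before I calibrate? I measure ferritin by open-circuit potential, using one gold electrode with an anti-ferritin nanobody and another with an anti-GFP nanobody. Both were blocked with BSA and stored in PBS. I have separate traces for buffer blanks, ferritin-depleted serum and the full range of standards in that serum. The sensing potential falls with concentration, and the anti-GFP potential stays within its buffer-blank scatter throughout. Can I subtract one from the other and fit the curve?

Yes, go ahead. Subtraction misleads when contact with proteins moves the control's potential, which can happen despite BSA blocking and steady buffer blanks. Such surfaces call for overnight conditioning in dilute lysozyme. Your control, however, has already met both analyte-free serum and your whole ferritin range without leaving its blank scatter, so conditioning is unnecessary.

Keep your preparation as it is. Calculate each electrode's change from its own baseline, subtract the control change from the sensing change, and fit against concentration. Put the detection threshold three standard deviations below the mean of the serum-exposed controls.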